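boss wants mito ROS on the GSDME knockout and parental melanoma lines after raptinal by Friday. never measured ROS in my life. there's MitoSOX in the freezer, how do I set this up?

Use flow cytometry with a viability dye, and measure early. Raptinal acts fast, and GSDME-expressing parental cells will rupture and lose dye while the knockouts stay intact longer, so a late or whole-well reading can mostly reflect survival.

Seed about 150,000 cells per well in 12-well plates the day before. Dissolve 50 µg of MitoSOX Red in 13 µL DMSO for a 5 mM stock and keep it dark. Load at 1 to 2.5 µM in warm HBSS for 20 minutes at 37°C, wash, then add 10 µM raptinal in medium for 30, 60 and 120 minutes, each with a matched DMSO control.

Collect floating and gently trypsinized cells together, add DAPI and run promptly, reading MitoSOX in the PE channel. Skip propidium iodide, which overlaps. Include unstained and single-stained cells, plus 10 µM antimycin A for 30 minutes as a positive control in both lines. Report median fluorescence in DAPI-negative singlets relative to each line's DMSO control, alongside percent dead.

Do a pilot tomorrow, then repeat in triplicate at the latest time when both lines are still mostly intact. Similar early signals are plausible, because raptinal hits mitochondria upstream of GSDME and the DAPI gate excludes cells with open pores. If you can't book a cytometer, image live cells with the same controls, excluding nuclear signal.

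If parental cells burst too soon, try imaging both lines with and without 5 mM glycine, present from an hour before raptinal onward. It can suppress rupture without closing pores, but may not protect these cells and won't stop apoptosis, so check that it equalizes LDH release.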